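How much can an outline tell you? In a porous gel, a droplet stranded inside a pore has an edge just as a wall does. Software that measures distance to the nearest edge therefore underestimates the pore, even when it has drawn both edges perfectly.

In a bone graft grown from cells implanted in gel, round gaps look like fat cells. Some hold no fat and are probably remnants of the gel, so counting gaps exaggerates fat formation. Both errors come from naming an object without testing what it is.

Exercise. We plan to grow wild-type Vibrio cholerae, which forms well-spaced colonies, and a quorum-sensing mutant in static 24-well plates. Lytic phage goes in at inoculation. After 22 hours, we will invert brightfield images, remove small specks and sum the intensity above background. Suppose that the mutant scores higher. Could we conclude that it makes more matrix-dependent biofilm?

Solution. We could not. The score accepts any sizeable silhouette, whatever produced it. Corresponding to the droplets and gaps are the large aggregates that matrix-deficient strains can form after phage lysis, and that wild type does not. Whereas droplets lower a measurement, these raise it, so the poorer matrix producer could come first. Removing specks leaves them untouched.

Segmentation must be calibrated on a strain lacking essential matrix synthesis genes, grown with phage alongside the others. Compare its objects with wild-type colonies over time, and set a maximum area that rejects the former and retains the latter. A limit of 0.026 mm² illustrates the scale, but derive your own. Apply it to all wells, check that nearby cutoffs give the same ranking, and confirm that ranking with a matrix stain.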